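When a preparation gives a signal, which part of it is responsible? Dye coupled to a batch of virus-like particles can end up almost entirely on a minority of contaminating membrane vesicles. The batch looks well labelled although most of the intended particles look dark.

Any bulk reading can conceal such a split until the objects are viewed separately.

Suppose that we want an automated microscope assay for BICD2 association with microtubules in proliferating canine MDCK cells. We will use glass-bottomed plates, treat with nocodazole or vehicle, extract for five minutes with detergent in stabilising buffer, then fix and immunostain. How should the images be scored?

An extracted cell is also a mixed batch, with microtubules in place of the particles and the nucleus in place of the vesicles. Whole-cell intensity would credit microtubules with both. Moreover, our treatment may change the unwanted share, so a fixed subtraction is unsafe. In human cells, nocodazole lowers retained tubulin while raising BICD2, dynein, dynactin and LIS1, apparently through movement to the nuclear envelope. Whole-cell scores could thus hide a real loss from microtubules, which needs checking in MDCK cells.

1. Titrate nocodazole, starting at 6 µM for an hour.
2. Verify loss of tubulin and MAP4 or EML4. Do not use dynein as a reference.
3. Include unextracted wells for both treatments.
4. Outline nuclei with a DNA stain, and score the nuclear rim separately from cytoplasmic microtubules.
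5. Report whole-cell changes only as net redistribution, and never reject binding because the total holds steady or rises.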